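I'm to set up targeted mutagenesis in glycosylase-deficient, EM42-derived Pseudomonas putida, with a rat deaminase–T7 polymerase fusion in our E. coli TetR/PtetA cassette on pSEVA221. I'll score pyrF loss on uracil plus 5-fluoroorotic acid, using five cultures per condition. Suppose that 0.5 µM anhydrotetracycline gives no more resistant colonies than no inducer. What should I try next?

I would be measuring success against something only presumed silent, and if that stays active, success looks like failure. In flies, neurons meant to be darkened by the repressor GAL80 can remain labelled, probably because repressor and activator levels vary. My uninduced cells could also escape repression, and I'd abandon a working mutator.

This particular cassette can give about onefold induction in this host because it is already on. The reason is unknown, and other labs' Tet versions often do respond, so I'll check ours with GFP in the same backbone. That means two hours of cytometry in both hosts, with and without inducer, against empty vector. I'll also compare resistance with a polymerase-only strain. If the fusion works and is always on, I'll use it continuously, or change regulators if we need timing.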